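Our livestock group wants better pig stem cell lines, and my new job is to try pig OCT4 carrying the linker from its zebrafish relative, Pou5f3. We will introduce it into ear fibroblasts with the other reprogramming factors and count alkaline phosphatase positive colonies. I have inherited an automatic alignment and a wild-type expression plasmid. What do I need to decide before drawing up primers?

I should cut outside the homeodomain's opening basic cluster and accept whatever protein length results. That means identifying each species' complete cluster, matching their first and last residues, and letting any shorter one carry an internal gap. My primers will join the last fish residue before the fish cluster to the first residue of the pig cluster. Were the fish cluster longer, a gapless alignment could pass off its leading residue as linker. I would be adding a charge beside a DNA-binding element and blaming lost colonies on the linker.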